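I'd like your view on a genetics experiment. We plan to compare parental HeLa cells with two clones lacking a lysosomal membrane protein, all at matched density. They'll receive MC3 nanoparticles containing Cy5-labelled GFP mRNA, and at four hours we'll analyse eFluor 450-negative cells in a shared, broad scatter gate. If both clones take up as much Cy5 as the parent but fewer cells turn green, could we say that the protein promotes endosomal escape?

Your comparison assumes that both genotypes tolerate the probe equally well. When the tool used to measure a function is itself a stress, a more fragile strain can appear to lack that function, unless every injured cell is recognised. Your knockouts might simply be more easily damaged by the particles. You would then assign the protein a role in escape and overlook its role in survival.

Equal uptake doesn't exclude this. Within a few hours, lipid nanoparticles can give rise to damaged cells that have lower forward scatter and nearly full particle fluorescence, but make almost no reporter. Whether they fail at escape or at translation is unknown. eFluor 450 can let about half through, whereas propidium iodide and Annexin V mark essentially all of them.

For each line, compare treated with untreated scatter and map the Cy5-positive, GFP-negative cells onto that plot. Incubate an unfixed aliquot with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing buffer for 15–30 minutes, protected from light. Dilute it and acquire without a wash. Report the damaged fraction by genotype, and pursue an escape defect only if the knockouts still express less within the main, stain-negative population.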